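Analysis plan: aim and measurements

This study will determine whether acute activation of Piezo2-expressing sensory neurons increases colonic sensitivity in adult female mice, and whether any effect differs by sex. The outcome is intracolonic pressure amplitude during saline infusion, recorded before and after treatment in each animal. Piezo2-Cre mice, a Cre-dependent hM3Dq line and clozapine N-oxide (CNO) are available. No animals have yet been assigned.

The usual first choice would be to cross the two lines, inject CNO, and lower the dose or move to intrathecal delivery if problems arose. We will not use that cross. The 1–3 mg/kg intraperitoneal doses that males tolerate kill its females, dyspnea occurs above roughly 0.01 mg/kg, and even 78 pmol intrathecally impairs their breathing. Pilots in males or Cre-negative females cannot reveal this danger. We will therefore limit where the receptor is expressed.

1. We will enroll Piezo2-Cre mice confirmed to lack the hM3Dq allele, since virus does not remove the hazard from double transgenics. Males will serve as positive controls.
2. About 5 µL of retrograde AAV carrying hSyn-DIO-hM3Dq-mCherry will be diluted into 20 µL of saline, with the amount adjusted by pilot labeling.
3. We will inject the colonic muscle at four sites along a 1 cm segment about 3 cm from the anus, avoiding vessels and the lumen, and allow two months for expression.
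4. After baseline recording, mice will receive 2 mg/kg CNO intraperitoneally, with close observation of breathing.
5. Recording will be repeated within one to two hours. A pilot time course will refine this interval, which derives from transgenic males.
6. Valid targeting will require mCherry in T13–L2 and L6 ganglia and none in L4. We will also examine vagal and upper thoracic ganglia, because lung afferents are the suspected source of toxicity.
7. We will estimate the change in amplitude separately for each sex and test the sex-by-treatment interaction, with the mouse as the unit.

If males sensitize and correctly labeled females do not, we will regard the result as possibly biological and will not escalate CNO. If neither sex responds, we will check the preparation. The supporting evidence is thin and comes from one laboratory, so we will report confidence intervals to show whether modest female effects remain possible.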